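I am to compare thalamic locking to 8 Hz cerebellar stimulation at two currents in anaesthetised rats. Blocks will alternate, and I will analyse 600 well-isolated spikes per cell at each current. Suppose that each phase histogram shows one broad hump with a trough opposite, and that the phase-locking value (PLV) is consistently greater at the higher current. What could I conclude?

The obvious worry is that small spike counts inflate PLV, but my counts are matched.

I am also averaging over a whole cycle, and averages understate responses whose parts pull against each other. Cerebellar stimulation often does this to thalamic cells, particularly around 100 Hz, by producing two firing peaks half a cycle apart. A strongly entrained cell can then score almost zero unless its phases are doubled.

That requires a second peak, however, and these histograms would have a trough in its place at both currents. Ordinary PLV suits that shape. I would compare the paired values, allowing for cells that share a rat, and conclude that the higher current locks these cells more strongly at 8 Hz.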